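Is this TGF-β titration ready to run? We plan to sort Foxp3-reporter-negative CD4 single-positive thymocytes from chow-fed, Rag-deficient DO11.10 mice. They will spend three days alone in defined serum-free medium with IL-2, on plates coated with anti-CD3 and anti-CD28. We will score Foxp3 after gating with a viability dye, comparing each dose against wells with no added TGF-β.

Dead cells staining falsely are the usual concern, but your viability gate deals with them.

Any experiment with a no-addition control raises the question of whether the cells get that input elsewhere, which would lift the baseline and flatten the response. Inside these mice, gut Treg percentages can exceed wild type without ovalbumin, probably because food or microbial antigens stimulate cells amid local TGF-β and retinoic acid. That finding varies among labs, so check it if you ever sample intestine.

That route requires exposure to the gut environment, which your cells lack. They come from the thymus, start out Foxp3-negative and enter wells containing no gut material or presenting cells. There is no serum to bring in TGF-β either. Go ahead, using your no-addition wells as the baseline and leaving the donors on their usual chow.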